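Skimming, I'd have taken weak histone methylation in solvent-treated cells to mean that Chlamydia infection does little to those marks. But swapping the medium to deliver the solvent partly suppresses them, possibly by restocking cofactors for the enzymes that erase them. A compound then has less signal left to remove.

My other reading concerned inducing detachment by mirror gazing. Controls watch a nature film, which sounds harmless, yet solitary viewing in a dim room also leaves people feeling detached. The mirror's effect shrinks by comparison. In each case the control procedure delivers a little of the outcome.

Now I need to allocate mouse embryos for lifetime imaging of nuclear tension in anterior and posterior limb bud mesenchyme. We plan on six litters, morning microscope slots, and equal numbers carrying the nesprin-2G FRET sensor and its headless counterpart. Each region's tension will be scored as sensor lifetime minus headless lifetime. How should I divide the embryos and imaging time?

That score assumes that beheading the protein is as innocent as refeeding or a film was meant to be. If it lengthens lifetime, as force does, I lose signal. Usually truncated controls read shorter, but in this tissue both the nesprin-2G and NEMP1 controls read longer than their sensors, and nobody has established why. More embryos would just make a negative score more precise.

I'll therefore size the study on anterior–posterior differences within the full-length sensor, using a pilot's variation between embryos. Headless embryos get a smaller share, for checking the order of the means, envelope localisation and agreement between regions. I'll reserve slots for donor-only embryos to define zero FRET, for sensor embryos given Rho-kinase inhibitor or vehicle, and for stretch, which may only broaden this sensor's distribution.

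Each field gets six frames over ten minutes, pooled per envelope. I'll take the fast lifetime, probably autofluorescence, from the whole field, hold it constant in each nucleus's fit, and analyse the signal lifetime alone.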